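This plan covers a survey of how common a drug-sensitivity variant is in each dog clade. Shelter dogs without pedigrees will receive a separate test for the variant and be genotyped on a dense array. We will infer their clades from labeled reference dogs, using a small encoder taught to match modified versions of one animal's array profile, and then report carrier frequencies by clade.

Carrier frequencies depend on correct clades, so we will modify profiles chiefly by flipping alleles. Masking alone roughly quadruples held-out misassignment, and heavier masking is no cure.

Each version gets its own flip rate, uniform from near zero to 0.99. Chosen homozygotes turn heterozygous, and chosen heterozygotes turn into either homozygote equally often. Supplementary masking follows.

We will compare flipping, masking and both on withheld reference dogs, using three nearest training neighbors. If flipping outperforms masking beyond seed-to-seed noise, it stays primary. Otherwise, the most accurate option will supply the survey's clades.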